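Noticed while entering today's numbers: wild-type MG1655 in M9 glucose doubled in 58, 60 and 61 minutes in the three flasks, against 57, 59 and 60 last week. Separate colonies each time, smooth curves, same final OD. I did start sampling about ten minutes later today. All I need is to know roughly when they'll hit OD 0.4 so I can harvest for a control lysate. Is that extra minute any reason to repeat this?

No, there's no reason to repeat it. Your averages are 59.7 and 58.7 minutes, a smaller difference than the spread among flasks in either week, and both are normal for MG1655 in M9 glucose at 37 °C. Starting sampling ten minutes later doesn't change the slope during exponential growth.

To time the harvest:

1. Take a reading once the culture is growing exponentially and allow an hour per doubling. OD 0.4 is about two hours from 0.1, one hour from 0.2, or 25 minutes from 0.3.
2. Check again about 15 minutes before the predicted time, when it should read around 0.34.
3. Have the tubes and centrifuge cold by then, and put the culture on ice when it reaches about 0.4.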